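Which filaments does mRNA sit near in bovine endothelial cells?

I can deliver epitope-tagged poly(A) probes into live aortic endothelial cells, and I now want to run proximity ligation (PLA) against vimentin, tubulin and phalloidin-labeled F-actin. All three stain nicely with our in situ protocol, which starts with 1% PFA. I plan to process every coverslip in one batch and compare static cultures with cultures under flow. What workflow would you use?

Best answer: Split the batch by protein target before fixing. PFA is an in situ habit meant to keep RNA in place, but your probes have already hybridized, so the protein should guide the choice.

This matters particularly for vimentin. Methanol followed by acetone gives more PLA signal than 1% PFA in either PBS or the cytoskeletal buffer BRB80, with no evident sacrifice of probe signal. Your attractive staining cannot settle the matter, since immunofluorescence may be equally good under both.

1. Return the cells to growth medium for 15 minutes after delivery.
2. Put the vimentin and tubulin coverslips in methanol for 10 minutes, then acetone for 2 minutes. Neat solvents at −20 °C and three PBS washes are standard.
3. Give the actin coverslips 1% PFA in PBS for 10 minutes, then 0.2% Triton X-100 for 5 minutes, because methanol spoils phalloidin binding.
4. Titrate the antibodies in the PLA, beginning two- to twentyfold more dilute than for staining.
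5. Collect stacks through entire cells. Report puncta divided by RNA probe volume, plus the percentage of probe volume overlapping PLA signal.

Before the flow experiment, run the vimentin PLA with both fixatives on roughly 30 cells apiece, and do it again independently. Watch probe volume for RNA loss. Each fixative needs an untagged-probe control, with overlap around 0.2% or lower, and a depolymerization control, with hardly any signal. For vimentin, use 6 mM acrylamide for 4 hours. Keep whichever treatment gives the most specific signal while preserving RNA and filaments.

That check matters because the vimentin advice rests on limited evidence, and the microtubule advice is only qualitative, so test tubulin the same way with its own depolymerizing agent. Finally, compare static with flow within each target. Labeling is incomplete and fixation differs, so the three values are not absolute shares of the cell's mRNA.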